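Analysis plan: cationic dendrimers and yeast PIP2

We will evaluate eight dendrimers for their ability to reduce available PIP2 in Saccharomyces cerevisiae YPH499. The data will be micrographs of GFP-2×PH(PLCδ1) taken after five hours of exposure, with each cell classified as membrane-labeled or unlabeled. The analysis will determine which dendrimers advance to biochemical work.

Exclusion will require testing under partial PIP2 depletion, because neomycin lowers labeling in that condition while appearing inactive in normal yeast. Dendrimers might do likewise.

Strains expressing myristoylated p110α or its kinase-dead counterpart will each receive vehicle, dendrimer or 5 mg/mL neomycin during induction. Within each strain, the effect will equal the percentage of live cells labeled with vehicle minus that with treatment.

Responses will not be termed sequestration, as probe competition has not been distinguished from greater leakiness or fragility. Dendrimers active only in depleted cells will still advance to binding and lipid assays.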